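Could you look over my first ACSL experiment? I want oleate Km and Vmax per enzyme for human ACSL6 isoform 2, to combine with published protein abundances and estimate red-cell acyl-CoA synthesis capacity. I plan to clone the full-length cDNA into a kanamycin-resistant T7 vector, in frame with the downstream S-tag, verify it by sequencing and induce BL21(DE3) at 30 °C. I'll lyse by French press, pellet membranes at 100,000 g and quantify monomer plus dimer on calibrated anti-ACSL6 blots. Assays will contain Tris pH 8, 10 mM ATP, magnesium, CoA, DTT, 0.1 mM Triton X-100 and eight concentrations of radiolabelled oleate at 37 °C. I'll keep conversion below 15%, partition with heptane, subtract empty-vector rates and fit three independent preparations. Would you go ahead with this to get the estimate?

The number you need is turnover per molecule of native enzyme, so I am looking for anything that separates the protein you count from the activity you measure. E. coli has its own acyl-CoA synthetase, FadD, but empty-vector subtraction should handle that if recombinant activity is well above background. Triton affects oleate availability, making Km an apparent value, although that matters less for a capacity estimate based on Vmax. Ample ATP, limited conversion and heptane partitioning all seem reasonable.

The construct gives me more pause. Reading through into the downstream S-tag adds a linker and peptide to the C-terminus. In this enzyme family, the C-terminal domain supplies an essential catalytic lysine and swings between the adenylation and thioester-forming steps. An extension could hinder that movement or the domain's folding while leaving expression and membrane association intact. You might then obtain tidy, reproducible curves with a Vmax far below the native value, and none of your controls would reveal it. The tag also buys you nothing, since you neither purify nor quantify with it.

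The denominator has a related weakness. Counting monomer plus dimer is sensible, but the antibody also detects misfolded protein. T7 expression of a membrane protein can produce inclusion bodies, which would sediment with the membranes if the lysate goes straight to 100,000 g. That would again lower apparent turnover, and multiplying by red-cell abundance would carry the error directly into your estimate.

I would go ahead after two changes. First, retain the native stop codon so that you measure untagged ACSL6. Second, clear the lysate at roughly 10,000 g before pelleting membranes, then assay and blot that same membrane fraction. I cannot be sure the tag impairs this isoform, but I am confident the risk is not worth taking for an unused feature. Some inactive protein may remain, so the resulting capacity is still more likely to be low than high.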